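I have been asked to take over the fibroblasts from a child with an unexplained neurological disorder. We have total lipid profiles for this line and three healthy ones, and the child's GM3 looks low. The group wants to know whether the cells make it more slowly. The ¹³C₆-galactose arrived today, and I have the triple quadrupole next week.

Most people would reach for glucose-free DMEM to avoid diluting the tracer. However, that reportedly gives much poorer labeling, as does low-glucose DMEM, probably because fibroblasts need glucose to keep building lipids. I'll stay at 25 mM glucose, add 2.5 mM labeled galactose and skip starvation. The support is only qualitative, so before going lower I'd compare 0, 5 and 25 mM for 24 hours.

I also need M+12 transitions (+12.04) alongside M+6. Epimerization labels the glucose residue too, so roughly 70% or more of labeled GM3 and lactosylceramide should appear there.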